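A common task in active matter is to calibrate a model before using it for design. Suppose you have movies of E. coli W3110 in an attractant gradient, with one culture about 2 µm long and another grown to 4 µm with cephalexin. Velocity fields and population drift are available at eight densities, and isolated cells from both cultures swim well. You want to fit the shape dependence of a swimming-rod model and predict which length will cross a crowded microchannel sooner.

The fit should wait until you know that both cultures stay dispersed. Cephalexin elongation can strongly increase autoaggregation through Antigen 43, the adhesin encoded by flu. A model without adhesion would absorb any effect of clumping into its shape parameters and carry that error into the channel prediction. Good dilute swimming is no safeguard, and neither is normalization, because sticking depends on encounters.

1. Examine both cultures for clumps by microscopy or settling, at the highest density and longest observation time.
2. If Antigen 43 causes clumping, repeat the measurements in Δflu at both lengths. Dispersed cultures need no deletion.
3. Verify that the untreated mutant resembles its parent in collective motion and chemotaxis, and that elongated mutants swim normally without aggregating.
4. Cover volume fractions from about 0.0005 to 0.1 at several chamber heights. Measure density in the imaged region and verify the gradient with dye.
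5. From the Fourier transform ṽ of the velocity field, compute E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), where A is the imaged area. The high-density peak q* gives vortex size π/q*. Subtract the dilute value from E(q*) to obtain the collective amplitude.
6. Measure swimming speed v₀ at every density, since it can double. In differential dynamic microscopy, use only the low-q plateau for long cells.
7. Divide drift by the motile fraction and v₀², normalize to each condition's dilute value, and plot against amplitude. A shared curve suggests that length acts through collective flow.

Now fit the model. At matched volume fraction, expect dispersed longer cells to swirl less and retain more chemotaxis in channels 30–50 µm deep, with little difference near 8 µm. Evidence for this trend is narrow, so measure at your intended depth and do not extrapolate to long filaments.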